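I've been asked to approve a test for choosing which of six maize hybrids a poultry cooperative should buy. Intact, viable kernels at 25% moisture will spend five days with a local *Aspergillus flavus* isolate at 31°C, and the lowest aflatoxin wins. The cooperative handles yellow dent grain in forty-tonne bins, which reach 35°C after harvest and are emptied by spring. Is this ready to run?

Six unlike candidates will meet one inherited setting. That rewards whichever happens to suit it, and the order may change elsewhere. I remember that two DNA constructs can yield equal protein in a medaka egg's cytoplasm but very different amounts in its yolk.

My setting is temperature, and the bins run hotter than the assay, so I could recommend protection that members never get. Though few varieties have been examined, maize that resists at 31°C can be as contaminated as susceptible maize at 35°C, where the fungus remains productive.

I'll approve it once there's a concurrent 35°C screen, with three replicates per temperature in each of two runs. We'll buy the hybrid whose worse toxin mean is lowest.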